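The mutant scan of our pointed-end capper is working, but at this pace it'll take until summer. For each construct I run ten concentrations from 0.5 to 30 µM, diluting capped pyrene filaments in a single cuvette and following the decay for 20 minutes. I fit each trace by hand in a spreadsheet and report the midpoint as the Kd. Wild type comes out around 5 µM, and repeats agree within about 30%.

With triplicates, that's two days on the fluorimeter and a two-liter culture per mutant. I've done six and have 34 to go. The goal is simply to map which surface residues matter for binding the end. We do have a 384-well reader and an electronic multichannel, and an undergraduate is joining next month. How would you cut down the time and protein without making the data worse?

First, spend a day titrating wild type in elongation. Some cappers block growth at far lower concentrations than they need to slow loss, so 5 µM may not be your Kd, and switching could save most of your protein. Incubate seeds (0.8 µM F-actin, 8 nM capping protein) with 3 nM to 30 µM capper, add 2 µM actin (8% pyrene), and fit initial slopes. If the midpoint isn't much lower, keep depolymerization.

Either way, move to the 384-well reader, screen every mutant at three concentrations, and save full titrations for the hits. With 30% repeatability, you can pick out the threefold or larger changes that matter for a map.

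1. Validate the plate first with wild type and your six finished mutants. Try 40 to 50 µL in black nonbinding wells, at about 365 nm excitation and 407 nm emission. Midpoints within twofold of cuvette values from the same assay are good enough.

2. Screen in triplicate at 0.4, 1.2 and 4 times the wild-type midpoint, or 2, 6 and 20 µM for depolymerization. At 50 µL, the latter uses about 4 nmol per mutant, or 130 µg of a 30 kDa protein.

3. Start reactions with the multichannel, adding monomers for elongation, or diluted capper to a small drop of filaments for depolymerization. Use one slow speed, since shearing creates new ends, and match the storage buffer across wells.

4. Read about 48 wells every 20 to 30 seconds. That fits four mutants plus wild type and no-capper controls, so all 34 take nine runs, or two to three days. Repeat on a second day with fresh filaments.

5. Script the fitting. Take slopes over a fixed early window, normalize to the no-capper wells, and fit with the plateau fixed at the wild-type value. Report midpoints relative to wild type in the same assay, with a lower limit for inactive mutants. A true Kd needs direct binding measurements.

6. Drop to 100 to 250 mL cultures and, if the protein is tagged, purify eight to twelve in parallel on spin or gravity columns. This becomes the slow step and suits the undergraduate. Include wild type in each batch.

7. Fully titrate the hits and borderline cases from a fresh prep, and check folding by thermal shift or CD, since a misfolded mutant looks just like a lost contact.

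If the reader's signal is too weak, raise the pyrene labeling fraction, or run the same three concentrations in a microcuvette. With constructs in hand, I'd budget about six weeks.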